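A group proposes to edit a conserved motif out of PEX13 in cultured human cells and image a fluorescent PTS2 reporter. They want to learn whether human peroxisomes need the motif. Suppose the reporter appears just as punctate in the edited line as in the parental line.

Question 1: Does this show that the motif is dispensable?

No. In oleate-induced budding yeast, deleting Pex13's KPWE motif looks harmless until Pex7 drops about tenfold. Such masking is unproven in human cells, but cannot be excluded.

Question 2: What comes next?

Start by lowering PEX7 about tenfold in both lines, confirm matching levels by blot, and reimage with a PTS1 control. Deplete less if parental import fails. Check membrane fractions for accumulated PEX7 too.

Question 3: What if only the edited line's PTS2 import fails?

Report that the motif is required when PEX7 is limiting.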